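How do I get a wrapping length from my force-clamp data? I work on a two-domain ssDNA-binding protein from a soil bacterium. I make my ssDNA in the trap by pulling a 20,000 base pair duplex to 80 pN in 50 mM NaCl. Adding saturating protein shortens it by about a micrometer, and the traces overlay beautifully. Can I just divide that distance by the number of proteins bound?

You made your ssDNA by pulling, with no step that removes the complementary strand. It is probably still there, peeled and slack. If your protein joins the two strands, they split the tension and the tether recoils without wrapping. So please do not divide yet.

Start by predicting that recoil. Fit bare ssDNA in your buffer using x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), where kT is 4.11 pN·nm. Expect about 0.565 nm/nt for contour length L, 0.72 nm for persistence length p and 800 pN for stretch modulus S. Full coupling gives x(80) − x(40), about 0.05 nm/nt. Over 20,000 nucleotides, that is your entire micrometer, which makes coupling the leading explanation. Even a smaller drop could have been partial coupling.

Then do the experiment that matters most. Anchor both beads to the same strand, remove the other with an exonuclease, and confirm that the bare tether fits the model. Add protein at 80 pN in the same buffer. If most of the shortening goes away, it depended on the complement, provided the protein still binds well.

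To check that, measure koff by washout and kobs during binding at concentration c. Calculate kon = (kobs − koff)/c and occupancy = c/(c + koff/kon). If the protein will not wash off, an oligomerization-deficient mutant can help, and it also tests whether coupling takes oligomers. Your existing traces may still give useful rates, but agreement in rates does not vouch for their amplitudes.

Finally, look for wrapping on the single strand over a range of forces, since 80 pN suppresses it. Equilibrate at high force, release rapidly, and fit the curve to distinguish changes in L from changes in p. Below roughly 10 pN, disruption of secondary structure can lengthen the tether.

None of this observes bridges directly, and not every protein need form them. The prediction also fails if your complement has detached, both strands were already taut, or you formed base-paired S-DNA, which is likelier in higher salt.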